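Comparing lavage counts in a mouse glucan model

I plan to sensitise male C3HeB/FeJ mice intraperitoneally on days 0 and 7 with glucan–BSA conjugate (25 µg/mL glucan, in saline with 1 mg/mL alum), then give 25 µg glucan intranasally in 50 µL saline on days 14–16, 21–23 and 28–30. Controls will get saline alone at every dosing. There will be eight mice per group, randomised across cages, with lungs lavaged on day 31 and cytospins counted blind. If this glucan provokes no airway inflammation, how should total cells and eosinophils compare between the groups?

Follow an eosinophil through one of your treated mice. After the injections on days 0 and 7, alum draws it into the peritoneum and may increase production of more like it in the marrow. Your controls get no alum, so the groups differ in more than glucan. But to appear in lavage, that cell must stop in a lung vessel and cross into the airspace, which takes local adhesion signals and chemokines. By day 31 the last alum dose is 24 days old, and any remaining rise in circulating eosinophils should add very little to the airspaces of a quiet lung.

A BSA-specific memory T cell could supply those signals if it met its antigen there. It has been well primed, but your intranasal doses contain free glucan, so it sees no BSA and stays at rest. This would be a real problem if you challenged with the conjugate. Any response to the glucan itself, including one helped by anti-glucan antibodies, is what you are testing for.

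Meanwhile, an alveolar macrophage is doused with 50 µL of fluid nine times, most recently about a day before collection. That may recruit a few neutrophils, but its counterpart in a control mouse gets the same treatment, so the disturbance should be small and shared. The final wait also suits the measurement, since eosinophils recruited by repeated challenges persist for days and would still be there to count.

If the glucan provokes no airway inflammation, total cells and eosinophils should be about the same in both groups. Expect mostly macrophages, with totals of very roughly 100,000 per mouse depending on lavage technique, and eosinophils absent or below about 1–2%. The alum and BSA given only to the treated group should not create an appreciable difference.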